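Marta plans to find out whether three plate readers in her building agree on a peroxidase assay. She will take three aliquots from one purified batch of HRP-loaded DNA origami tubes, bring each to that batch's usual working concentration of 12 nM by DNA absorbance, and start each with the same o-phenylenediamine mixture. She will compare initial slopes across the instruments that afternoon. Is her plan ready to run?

It is. Matching by DNA absorbance causes trouble when a mole of origami is expected to do the work of a mole of free enzyme. Loaded structures can be much less or much more active than that, with different outcomes in different labs. Anyone setting quantities from a free HRP-oligonucleotide recipe therefore has to measure the relative activity under their own conditions.

Marta's three samples all come from a single loaded batch. They share the same proportion of empty tubes and the same enzyme surroundings, so equal origami concentrations supply equal activity. However that batch compares with free enzyme, the factor is common to all three readers and cancels when she compares them. She also has a working concentration for this very material, so a titration against free conjugate would change nothing in her design.

She should mix the stock gently before splitting it and keep plate type, well volume, wavelength and temperature the same. She can then run all three at 12 nM and compare the blank-corrected slopes as proposed.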